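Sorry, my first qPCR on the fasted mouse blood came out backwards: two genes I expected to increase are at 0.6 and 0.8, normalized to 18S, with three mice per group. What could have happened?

My best bet is that nothing has measurably changed. Values of 0.6 and 0.8 are shifts of only about 0.7 and 0.3 cycles, well within ordinary variation for three mice. Plot each animal's delta Ct, and if the groups overlap, treat the result as inconclusive.

Next I'd suspect 18S, which is so abundant that it often amplifies too early for reliable baseline correction. If its Ct is below about 10 or differs between groups at equal input, dilute the cDNA for that assay and rerun alongside Tbp and Hprt. Also check that you subtracted fed from fasted delta Ct before raising 2 to the negative of that value, since a reversed sign would turn 1.7 and 1.25 into your numbers.

If the drop holds, it may be biological. Fasting moves lymphocytes and monocytes out of circulation, and whole blood contains plenty of reticulocyte RNA, so leukocyte transcripts can fall without changing per cell. A blood count will show the shift, and isolating leukocytes helps. Genes chosen from liver or human studies may also simply not respond in mouse blood. PPARα targets such as Cpt1a and Plin2 can stay flat or fall in mouse mononuclear cells after a 24 hour fast. That may not hold everywhere, so if those are your genes, retest them alongside Srebf1, Insig1 and Scd1, which tend to fall as insulin drops and may be better markers.

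For the repeat, use six to eight mice per group, bled at the same time of day, and confirm the fast with weight loss and ketones. If you can collect liver, Pck1 makes a good positive control.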